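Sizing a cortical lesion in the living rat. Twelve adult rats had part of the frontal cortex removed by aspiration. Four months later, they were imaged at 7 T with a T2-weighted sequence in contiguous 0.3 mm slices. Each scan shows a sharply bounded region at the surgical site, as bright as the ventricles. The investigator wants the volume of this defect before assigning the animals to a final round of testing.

Outline the bright region on every slice, add the areas and multiply by 0.3 mm. Report the result as cavity volume, without a correction factor.

Brightness misleads when it comes from acute oedema. One hour after an NMDA infusion, a 7 T scan can distinguish successful lesions from failures, but the signal covers roughly five times the eventual damage. Such lesions need later measurement with NeuN, since glia obscure their edges in cresyl violet and low-power tracing misses about half. Laboratories differ on these effects, so anyone using NMDA should check them against their own histology.

These rats, however, had tissue physically removed four months before imaging. Surgical oedema has long since cleared, and the bright space contains fluid where cortex used to be. Its outline is the boundary the investigator wants.

Follow a consistent rule for the missing brain surface, and exclude any adjoining ventricle. Because neighbouring tissue can shift into a cavity, also compare spared cortical volume with that of shams, and confirm a few outlines on sections when the experiment ends.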